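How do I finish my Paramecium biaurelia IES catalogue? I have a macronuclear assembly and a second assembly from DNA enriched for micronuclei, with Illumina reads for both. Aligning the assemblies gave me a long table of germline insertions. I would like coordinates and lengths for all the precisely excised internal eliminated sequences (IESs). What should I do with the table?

Most people begin by realigning each insertion and keeping it if one TA-bounded deletion, in any equivalent placement, restores the somatic sequence. Do that, but save the failures. Two IESs separated by a few retained bases align as one insertion, because the aligner cannot anchor on the spacer. Cutting at the outermost TAs removes too much, so both are generally rejected.

Next, map the germline reads to the somatic assembly and locate excess alignment ends, without requiring TA. Where a site has no accepted call, retrieve the rejected insertion or reassemble locally.

Test these sites and your other failures as pairs. Find two nearby TAs at the somatic junction, then look inside the germline segment for the same TAs and spacer. Try spacers from one base up to the spacing your aligner reliably resolves. Record two IESs if both parts are TA-bounded, both reach your confident minimum (about 26 bp, counting one TA), and deleting both restores the somatic sequence exactly.

This splitting has not been benchmarked, so flag ambiguous cases and check reads across the spacer and outer junctions.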